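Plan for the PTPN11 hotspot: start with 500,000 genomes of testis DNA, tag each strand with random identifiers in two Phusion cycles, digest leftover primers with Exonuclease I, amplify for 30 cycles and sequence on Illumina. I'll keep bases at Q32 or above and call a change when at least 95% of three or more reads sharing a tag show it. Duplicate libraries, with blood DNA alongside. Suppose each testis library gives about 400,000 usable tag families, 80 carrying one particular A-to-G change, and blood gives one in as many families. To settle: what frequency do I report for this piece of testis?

The raw frequency is 80 in 400,000 families, or 2 × 10⁻⁴, against 2.5 × 10⁻⁶ in blood. The question is whether those families represent mutations present in the tissue.

Consensus calling removes nearly all sequencing and late amplification errors, but an error made during tagging can pass to an entire family. So can a template lesion, such as adenine deaminated to hypoxanthine, which is read as G. To explain the result, these events would have to affect about one family in 5,000 at this position. Blood has the same sequence context and undergoes the same chemistry, yet gives one in 400,000. Even the upper 95% limit on that single count, roughly six families, is far below 80. Damage peculiar to the testis DNA is unlikely to bridge that gap if the samples were prepared similarly, and it would also raise A-to-G calls at neighbouring adenines.

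Another consideration is that families count tagged strands, so one original duplex can contribute more than once, while others are lost. This applies equally to mutant and normal molecules and cancels in the ratio. It widens the counting uncertainty somewhat, but calls for no factor-of-two correction. The denominator is therefore the usable families, rather than the 500,000 input genomes.

The frequency to report is about 2 × 10⁻⁴ per copy of the locus, or 200 mutant copies per million, for this piece of testis. With both libraries agreeing, the 95% counting uncertainty is roughly 20%. The blood value of 2.5 × 10⁻⁶ should be given alongside as the approximate background, and subtracting it would change the result by only about 1%.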